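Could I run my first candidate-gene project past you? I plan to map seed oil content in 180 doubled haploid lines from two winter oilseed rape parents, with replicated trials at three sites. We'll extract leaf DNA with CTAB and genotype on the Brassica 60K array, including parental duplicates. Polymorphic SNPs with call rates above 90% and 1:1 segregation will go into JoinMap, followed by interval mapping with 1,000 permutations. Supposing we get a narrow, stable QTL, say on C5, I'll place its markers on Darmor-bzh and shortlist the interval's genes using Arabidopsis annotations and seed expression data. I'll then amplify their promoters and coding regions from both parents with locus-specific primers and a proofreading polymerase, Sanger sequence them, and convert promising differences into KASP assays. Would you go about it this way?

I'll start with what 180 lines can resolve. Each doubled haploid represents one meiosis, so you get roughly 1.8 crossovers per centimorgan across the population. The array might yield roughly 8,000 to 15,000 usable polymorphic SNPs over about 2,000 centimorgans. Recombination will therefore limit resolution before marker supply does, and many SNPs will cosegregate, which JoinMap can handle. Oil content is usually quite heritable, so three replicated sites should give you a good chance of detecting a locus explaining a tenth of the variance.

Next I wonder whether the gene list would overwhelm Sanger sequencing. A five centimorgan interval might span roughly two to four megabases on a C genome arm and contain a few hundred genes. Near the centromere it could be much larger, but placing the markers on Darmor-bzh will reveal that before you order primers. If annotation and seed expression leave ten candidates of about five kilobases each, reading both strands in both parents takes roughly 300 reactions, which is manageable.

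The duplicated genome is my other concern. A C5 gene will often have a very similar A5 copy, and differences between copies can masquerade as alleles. Does a clean SNP even show that both parents carry the C5 segment? Oilseed rape's subgenomes sometimes exchange pieces, so one parent could have a second A5 copy in its place. A probe could read that copy as the other allele, reproduce in your duplicates and segregate 1:1. Truly C5-specific probes would fail in half the lines, and your 90% call-rate filter would discard them.

You would then see a tidy map and a convincing peak, followed by PCRs that amplify only one parent. You would probably blame the primers and redesign them, or settle on a neighbouring gene that amplifies well. Its KASP assay would track oil through linkage, seemingly confirming your choice while the missing genes went unexamined.

I cannot say that your QTL will involve such a loss, but I would check before shortlisting. Order the unfiltered markers along Darmor-bzh and look for neighbours that fail together in one parent and the same 90 or so lines. Then Sanger sequence an amplicon shared by A5 and C5 from both parents, within any such block. Double peaks at the distinguishing bases show both copies, while A-only peaks suggest loss of C5. Proceed to ordinary allele comparison only where both parents carry the segment.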